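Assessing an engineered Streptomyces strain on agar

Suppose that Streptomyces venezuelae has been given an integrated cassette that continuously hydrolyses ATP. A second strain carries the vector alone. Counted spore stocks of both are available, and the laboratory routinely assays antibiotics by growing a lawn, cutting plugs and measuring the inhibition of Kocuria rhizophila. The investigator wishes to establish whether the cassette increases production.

Seed each plate with only about 10³ viable spores, for example by spreading 100 µL at 10⁴ per mL. The customary confluent lawn can induce antibiotic synthesis by itself, probably because nutrients are soon depleted. The control then shares the energy shortage that the cassette was built to create, and by 10⁵ spores the two strains may give indistinguishable zones.

Use 9 cm dishes containing a measured 20 mL of R2YE, so that the nutrient supply is constant. Prepare it without added phosphate, which leaves about 1 mM. Raising phosphate to quiet the control is self-defeating, as 5 mM can strongly repress the engineered strain as well.

Set up plates with 10⁴ and 10⁵ spores alongside the sparse ones. Support for the density effect is narrow and results vary among laboratories, so establish where your own control becomes active.

Incubate at 28 °C and remove plugs at 72 hours from regions of similar coverage. An unfamiliar strain should also be sampled 24 hours to either side. Because an ATP drain can increase growth, determine dry biomass from companion cultures on cellophane. Select the density and time that combine reproducible growth of both strains with small control zones, reducing the inoculum or sampling earlier if necessary. Then confirm the comparison in an independent experiment.

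Interpret diameters through the approximate relation d = a + b·log₁₀(C), in which C is concentration and b is the slope from an extract dilution series. For similar active compounds, strains whose zones differ by Δd differ in production by about 10^(Δd/b). Matching zones do not prove matching output, so a negative result requires LC-MS of mycelium and agar extracts, all on one instrument.

Sparse plating serves to expose a difference between strains. When the aim changes to collecting the compound, dense cultures may be preferable.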